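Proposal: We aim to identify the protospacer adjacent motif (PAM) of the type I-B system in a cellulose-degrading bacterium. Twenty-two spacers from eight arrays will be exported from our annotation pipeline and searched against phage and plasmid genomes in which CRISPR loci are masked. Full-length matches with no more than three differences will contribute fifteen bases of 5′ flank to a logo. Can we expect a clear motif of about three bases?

Review: Many readers would worry about hits to other CRISPR arrays, but the masking deals with those. My concern is that both the filter and the flank depend on a landmark placed automatically from very little information. If such a landmark is off, all the records are displaced together, and none stands out as faulty.

The landmark here is the junction of repeat and spacer. These arrays average fewer than four repeats, two of which are terminal and may be degenerate. That is probably why finders sometimes report a truncated repeat and count the rest as spacer. The evidence is too thin to say how often.

If it has happened, I would expect a weak motif or none. An extra k bases add about 0.75k mismatches, so just four would typically use up the whole allowance. At the 5′ end, they also move the flank k bases upstream, past the PAM. The applicants might then conclude that targets are scarce, or report a chance pattern.

A clear motif is a reasonable hope only once the spacers are known to be free of repeat sequence. Please add a step before the search. Group the arrays by repeat family and orient them by transcription or a characterized relative. Tabulate base frequencies across distinct spacers, working inward from each end. Where several consecutive terminal positions are nearly fixed, take k as the length of that run, and return those bases to the repeat. Do this even if all eight arrays report the same repeat. Verify that the extended internal repeats agree, and export the spacers afresh.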